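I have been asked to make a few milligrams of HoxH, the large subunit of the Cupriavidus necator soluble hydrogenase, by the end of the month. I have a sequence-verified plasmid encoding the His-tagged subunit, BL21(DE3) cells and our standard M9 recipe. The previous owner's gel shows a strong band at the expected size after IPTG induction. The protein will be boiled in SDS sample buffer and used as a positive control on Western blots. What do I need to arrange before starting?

My default would be to use our medium as written, and that can fail when the goal is active [NiFe]-hydrogenase. BL21 takes up nickel poorly, and even with the proper maturation proteins, some systems are satisfied by 1 µM while others benefit from 100 µM. Reports conflict, so anyone who needs activity should check at least that span in their own cells.

But this protein is going to be boiled in SDS. The antibody will be detecting an unfolded polypeptide, which does not need to have held nickel. Metal loading has no bearing on whether it works as a positive control, so the standard recipe is right.

First, I will transform fresh cells and grow an overnight starter with the appropriate antibiotic.

Second, I will dilute it into M9, grow to an OD600 of about 0.6, save an uninduced sample and add our usual amount of IPTG. I can harvest after three to four hours.

Third, I will lyse the cells and run the supernatant and pellet on a gel. If HoxH is in inclusion bodies, I will wash them and dissolve them in buffered 8 M urea.

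Fourth, I will purify it through the His tag, check purity by Coomassie staining and measure the concentration with an assay compatible with the buffer.

Fifth, I will dilute it well into sample buffer and blot several loadings beside an extract of cells without the plasmid. That will confirm recognition and show which loading gives a clear, unsaturated band. Without its maturation protease, my HoxH will retain its short C-terminal extension, so I should note that it may run slightly above the mature subunit.

Finally, I will freeze single-use aliquots labeled with the concentration and recommended loading. I can start the transformation today.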